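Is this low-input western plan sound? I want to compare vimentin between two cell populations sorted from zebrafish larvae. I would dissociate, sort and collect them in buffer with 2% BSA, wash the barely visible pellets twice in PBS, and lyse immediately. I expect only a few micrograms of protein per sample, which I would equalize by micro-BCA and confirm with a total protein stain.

Your two loading checks share a blind spot, because both count any remaining BSA as sample. With so little cellular protein, a small residue could leave matching lanes badly underloaded. Albumin is known to persist through three extra washes in collagenase-isolated human adipocytes, where some antibodies also give a false band near 60 kDa. For sorted fish cells, treat both as risks to test, particularly as vimentin runs nearby.

Try a pilot with BSA omitted from dissociation onward, including the collection tubes, and check recovery and cell integrity. If the cells tolerate that, use it.

If they need BSA, add three more PBS washes and run the lysate beside 0.03–3 µg of purified BSA. Image total protein, probe for vimentin, and probe a duplicate strip for BSA. Substantial albumin would justify trying further washes or actin normalization, although neither is established as a cure. A vimentin signal from pure BSA calls for trying another primary or secondary. Keep BSA only if it makes up no more than a few percent of the load and gives no vimentin signal.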